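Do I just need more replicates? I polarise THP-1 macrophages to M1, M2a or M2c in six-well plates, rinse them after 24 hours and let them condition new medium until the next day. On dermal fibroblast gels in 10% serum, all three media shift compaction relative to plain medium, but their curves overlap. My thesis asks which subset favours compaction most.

Rinsing before conditioning is the standard way to remove polarising agents, but it also throws away the TNF-α, IL-1β and IL-18 that M1 cells release early. Factors such as IL-8, MCP-1 and TGF-β keep coming, which could explain media that are active yet alike. Replicates cannot restore a discarded signal.

The evidence for this is slim, so confirm it by saving both the 0–24 and 24–48 hour media from three independent batches. Quantify those six factors, IL-12 and your polarising cytokines. If the M1 signature drops after rinsing, make a recombinant cocktail matching each subset's average early secretions, with no polarising agents. You need this because LPS/IFN-γ in the real early medium changes compaction too.

Run five arms: plain medium, early medium, agents, cocktail, and cocktail with agents. Preincubate the agents for a day without cells. Try 2.5% and 10% serum, matched across arms, favouring 2.5% because serum can mask effects.

When cocktail with agents tracks early medium, you can rank the subsets using cocktails alone. Keep imaging to 72 hours, since differences may emerge late.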